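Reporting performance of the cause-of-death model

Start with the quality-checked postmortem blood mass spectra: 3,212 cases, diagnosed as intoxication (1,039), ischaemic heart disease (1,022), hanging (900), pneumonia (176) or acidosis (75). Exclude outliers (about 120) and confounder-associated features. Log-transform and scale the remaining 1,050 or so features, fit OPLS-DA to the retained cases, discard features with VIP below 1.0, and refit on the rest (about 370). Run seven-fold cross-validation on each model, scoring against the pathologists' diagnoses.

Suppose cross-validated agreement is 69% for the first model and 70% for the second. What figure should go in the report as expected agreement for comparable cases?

The main question is whether the held-out cases influenced the model that predicted them. For the second model they did, because VIP scores were calculated from all retained diagnoses before cross-validation. Features that correlate with diagnosis by chance can therefore flatter the result. This can be severe with a few dozen cases, but here there are about 3,100, and the first model reaches 69% without VIP selection. Its many variables could overfit the training cases, but that would not improve held-out predictions. Selection adds only one percentage point, whether through optimism or real improvement.

Outlier removal also narrows the population being described. About 120 cases is under 4% of the total, so even if every one were misclassified, agreement would fall only to about 66%. Scaling and removing confounder-associated features beforehand should contribute little optimism, provided that neither was tuned to separate the diagnoses.

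Class imbalance could make overall agreement look better than it is. However, always choosing the commonest diagnosis would score only about 32%, so imbalance cannot explain 69%. It does mean that the overall figure says little about pneumonia and acidosis, which together make up about 8% of cases.

The report should give about 69% as the expected agreement with pathologists' diagnoses, based on seven-fold cross-validation, with a rough 95% sampling margin of two percentage points. This applies to comparable, non-outlying cases with a similar mix of these five diagnoses. The reduced model's 70% can be listed as essentially the same performance with fewer features, noting that selection preceded cross-validation.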